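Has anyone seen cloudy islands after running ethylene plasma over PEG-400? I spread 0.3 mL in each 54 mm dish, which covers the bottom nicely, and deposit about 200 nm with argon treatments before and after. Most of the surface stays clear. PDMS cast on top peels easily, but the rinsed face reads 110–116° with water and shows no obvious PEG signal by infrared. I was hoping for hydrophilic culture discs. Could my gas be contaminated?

Those islands suggest an incomplete skin on too much liquid. Your floor area is about 23 cm², so 0.3 mL stands about 130 μm deep. Full coverage seems sufficient because plasma only reaches the surface, but the skin buckles, with troughs extending some 20–50 μm downward. They probably have to touch bottom to bear the silicone. That explanation has not been observed directly, but you can test the remedy before replacing any gas.

1. Treat an empty dish with Ar/O2 plasma so that PEG wets it, and record its weight.
2. Flood it with about 2.3 g of PEG.
3. Prop it mouth downward at about 35° under vacuum for 60 minutes.
4. Weigh it again. You want 51–78 mg left, which corresponds to about 20–30 μm. PEG clinging to the walls also counts toward that weight.
5. Adjust the draining time as needed, then deposit exactly as before.

The whole surface should turn matte. If clear areas remain, drain the next dish longer. After casting and rinsing, expect angles of about 20° or less, and check for infrared bands near 2860 and 3100–3650 cm⁻¹.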